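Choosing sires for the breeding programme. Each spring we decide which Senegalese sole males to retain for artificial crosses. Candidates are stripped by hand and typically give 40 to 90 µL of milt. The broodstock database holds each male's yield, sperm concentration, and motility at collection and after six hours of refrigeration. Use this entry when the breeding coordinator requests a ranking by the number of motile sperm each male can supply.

1. Preload every syringe to the tip with 160 µL of modified Leibovitz. Sole milt almost inevitably carries urine, which appears to activate sperm early. Diluting even minutes later lowers motility, so good males could be ranked down by handling.
2. Massage the testes, press towards the pore and draw all drops immediately into the extender, mixing gently. Include watery portions, because discarding them understates the male's supply.
3. Calculate yield afterwards as total minus preload, so that measuring never delays dilution. Top up to four parts extender per part milt, recording any overshoot, to keep samples comparable.
4. Hold tubes over ice, then at 4°C, to slow deterioration.
5. At both time points, activate 1 µL in about 20 µL of seawater and score at 30 seconds, in triplicate. Fixed timing matters because movement fades quickly.
6. Rank by diluted volume times its sperm concentration times motile fraction. Resample males previously collected dry before dropping them, and confirm choices against fertilisation results, since motility alone does not establish fertility.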